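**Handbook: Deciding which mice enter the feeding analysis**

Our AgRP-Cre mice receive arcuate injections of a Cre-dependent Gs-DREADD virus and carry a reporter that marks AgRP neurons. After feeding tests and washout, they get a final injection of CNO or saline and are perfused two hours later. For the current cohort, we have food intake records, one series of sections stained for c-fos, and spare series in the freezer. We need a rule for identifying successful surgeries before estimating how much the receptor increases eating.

Never exclude one of these mice for lacking c-fos. Gs activation in AgRP neurons can phosphorylate CREB and drive days of feeding with no detectable c-fos rise. A c-fos cutoff borrowed from Gq work could therefore remove most of your successful surgeries.

1. Code the slides and set the feeding records aside, so that the outcome cannot influence inclusion.
2. Immunostain a spare series for the receptor's tag, and base inclusion on correctly placed expression. Use an antibody because functional amounts of receptor may show no native fluorescence.
3. Stain another series for phosphorylated CREB (pCREB), which is your main evidence of signalling. For each mouse, calculate 100 × (cells with both pCREB and reporter) / (cells with reporter).
4. Check that the mice were freely fed and perfused early in the light phase, two hours after 1 mg/kg intraperitoneal CNO or saline. Fasting raises pCREB by itself and could obscure the response.
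5. Compare CNO-treated receptor mice with saline-treated receptor mice and CNO-treated reporter-only mice. A rise above both supports activation through the receptor.
6. Run tissue from mice fasted for 20 hours to show that the pCREB stain works. If you report absent c-fos, also run activated Gq-DREADD tissue, where c-fos should rise with little change in pCREB.
7. Analyse intake in all correctly targeted mice, over 72 hours where records allow. Gs-driven eating can last about three days after an intracerebroventricular dose, so a short window may understate it.

The evidence for this split between markers is thin and covers one dose and interval, probably at low receptor expression. Keep the c-fos counts as a secondary result and compare them with pCREB to see how our construct behaves.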